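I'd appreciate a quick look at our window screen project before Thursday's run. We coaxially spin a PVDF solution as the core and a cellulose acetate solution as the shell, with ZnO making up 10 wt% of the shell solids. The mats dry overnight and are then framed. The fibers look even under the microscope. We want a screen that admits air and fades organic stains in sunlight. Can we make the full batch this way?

Yes, go ahead with ZnO in the shell. It becomes a hazard to airflow when a temporary shell surrounds liquid silicone, because the cores can fuse as that shell washes away. In that case you would cure, wash and only afterward graft the particles with UV. Both of your polymers harden simply by drying, so the ZnO never meets a curing core. Spin and dry as planned, measure permeability on a few finished screens, and compare stain fading with a ZnO-free screen under the same light.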